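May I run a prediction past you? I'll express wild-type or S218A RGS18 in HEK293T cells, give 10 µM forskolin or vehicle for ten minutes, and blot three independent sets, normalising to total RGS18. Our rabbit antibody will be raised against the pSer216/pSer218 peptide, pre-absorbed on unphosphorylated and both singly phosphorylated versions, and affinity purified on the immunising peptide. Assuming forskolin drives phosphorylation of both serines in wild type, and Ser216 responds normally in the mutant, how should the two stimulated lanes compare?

If this blot misled you despite tidy controls, the likeliest culprit would be incomplete absorption. Antibodies needing only pSer216 would also bind the immunising peptide, survive affinity purification and light up the stimulated mutant, while vehicle and total RGS18 looked fine. To erase the difference, though, they would have to supply much of the signal. Absorbing on both singly phosphorylated peptides and the unphosphorylated one removes precisely these populations, so with adequate column capacity you should see a faint residue at most. Leftover antibodies needing only pSer218 would escape the mutant control, but they have been depleted too and would not change the direction of the comparison.

You might also wonder whether alanine creates an epitope that the absorption missed. It cannot supply the charge or shape of a phosphate, and antibodies indifferent to position 218 should already have bound the pSer216 peptide, so this is unlikely.

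Expect a clear band in stimulated wild type, stronger than vehicle, and little or no signal in stimulated S218A after normalising to total RGS18. The mutant still gains phosphate on Ser216, but it cannot form the doubly phosphorylated epitope your antibody requires.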